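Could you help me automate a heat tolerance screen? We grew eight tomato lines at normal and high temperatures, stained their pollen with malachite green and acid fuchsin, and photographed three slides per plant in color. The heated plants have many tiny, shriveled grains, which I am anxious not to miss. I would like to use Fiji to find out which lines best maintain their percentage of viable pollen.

The choice that matters most is to give each color channel its own minimum particle area. Red shows every grain and needs a low minimum to catch your shriveled ones. Green shows cytoplasm, and the same low minimum there would admit any small fuchsin-stained blobs beside viable grains. These are probably extruded cytoplasm, and they raise the viable count without raising the total. A line prone to them could pass for heat tolerant on all three slides.

1. Look for blobs in raw images of every line at both temperatures.
2. Split the channels and threshold red and green separately. Dilate, fill holes, erode, and run a watershed to part touching grains.
3. Classify some aborted grains, viable grains, and blobs by eye across lines and treatments, and measure their areas.
4. Put the red minimum below the smallest aborted grains. Put the green minimum just below the smallest viable grains, including those from heated plants. Your shriveled grains are safe because red counts them.
5. Leave the maximum area generous, and try a circularity range of 0.40–1.00.
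6. Count about 1,000 grains per sample, at roughly 30–280 per image. Sum over images and calculate viability as 100 × green count / red count.
7. Overlay the detections on the photographs. Each green object should be a whole grain also counted in red.
8. Run green with both the low and the raised minimum, and look at what vanishes, particularly if one line falls further than the rest.
9. Compare with hand counts within each line, since a good overall correlation can conceal one biased line.

Blobs are known from grapevine, so tomato needs this validation, and the second cutoff will change little if you have none. If they are as large as small viable grains, count manually or test a rule requiring a matching red object. Avoid scoring viability from size alone, and remember that a stained grain may still fail to germinate.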